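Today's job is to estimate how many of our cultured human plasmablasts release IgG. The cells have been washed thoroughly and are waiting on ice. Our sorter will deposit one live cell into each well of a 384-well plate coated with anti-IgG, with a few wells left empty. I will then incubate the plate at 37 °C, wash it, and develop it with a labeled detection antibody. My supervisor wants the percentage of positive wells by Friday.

Could one cell's IgG make another look positive? It can when secreting cells are loaded together into capture-coated nanovials, because they share liquid with every capture surface. That calls for soluble anti-IgG during loading, washed away before warming. Here, each washed cell arrives alone in a tiny drop and meets the coating only inside its own well. Its neighbors' IgG has no meaningful route there. I will run the assay as planned without blocker, set the cutoff from the empty wells, and report positives as a percentage of wells that received a cell.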